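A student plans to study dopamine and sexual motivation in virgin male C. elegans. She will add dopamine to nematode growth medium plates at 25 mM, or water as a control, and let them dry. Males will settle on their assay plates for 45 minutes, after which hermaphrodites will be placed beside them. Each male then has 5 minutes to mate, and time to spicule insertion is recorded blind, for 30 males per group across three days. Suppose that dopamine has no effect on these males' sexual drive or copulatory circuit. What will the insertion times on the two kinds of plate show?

Time to spicule insertion depends on movement as well as motivation. A male must reach a hermaphrodite, back along her body, turn at the ends and find the vulva. Dopamine could therefore lengthen this time without touching sexual drive, provided the exposure is enough to impair locomotion.

Here it very likely is. External dopamine inhibits the ventral cord motor neurons, largely through the DOP-3 receptor, and concentrations in the tens of millimolar slow or paralyse worms within tens of minutes. These males will have spent 45 minutes on 25 mM and will remain on it during the test. The severity will depend on plate composition and how much dopamine has oxidised, but even partial slowing matters with only 5 minutes to mate. The control males have no such handicap, so blinding and repeating across three days will not remove the difference.

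She should measure body bends or crawling speed in lone males after the same exposure, and look for a dose that leaves movement intact. Males that fail to insert should be kept in the analysis as censored at 5 minutes.

As planned, the dopamine plates will most likely show longer insertion times and more males that never insert within the limit. This will look like reduced sexual motivation, although the cause is impaired movement.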